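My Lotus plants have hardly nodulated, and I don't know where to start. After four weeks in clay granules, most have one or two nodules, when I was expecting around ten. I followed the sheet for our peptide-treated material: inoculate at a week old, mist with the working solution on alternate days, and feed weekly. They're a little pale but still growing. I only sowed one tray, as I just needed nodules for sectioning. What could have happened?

My first suspect is the misting. The sheet was written for peptide-treated material, so the working solution probably contains a peptide. If it is a CLE peptide of the kind that signals a plant to stop nodulating, one or two nodules could be exactly the intended result. Even a CEP meant to promote nodulation can suppress it at micromolar strength on Medicago shoots, though Lotus may differ. Ask whoever wrote the sheet what is in it and at what concentration, and leave it out when you only need nodules. With no untreated tray, you can't yet be sure.

Next is a weak or mismatched inoculum, which would also leave the plants pale. For Lotus japonicus, use a fresh culture of Mesorhizobium loti R7A or MAFF303099, diluted to an OD600 of about 0.02 to 0.05, and put 1 ml at the base of each seedling.

Then check the feed and granules. Several millimolar nitrate or ammonium suppresses nodulation, although I'd expect greener plants in that case. Use B&D solution with no more than 0.5 mM nitrate. Clay granules can dry out between weekly feeds or carry salts, so rinse them before use and keep them moist but drained, with the runoff at around pH 6 to 7.

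For now, stop misting and reinoculate half the plants in a separate container. If both halves form new nodules over the next two to three weeks, the mist was probably responsible. If only the reinoculated half does, it was the inoculum. If neither does, look at the feed and granules, bearing in mind that suppression may take a while to wear off.

Sow a backup today as well, with no misting, fresh inoculum and low-nitrogen feed, at about 22 °C with 16-hour days. Put a few plants in washed vermiculite in case the clay is at fault. You should have mature nodules three to four weeks after inoculation. Any pink ones you have now will do for practising fixation and embedding, but use untreated plants for the sections you intend to show as normal.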